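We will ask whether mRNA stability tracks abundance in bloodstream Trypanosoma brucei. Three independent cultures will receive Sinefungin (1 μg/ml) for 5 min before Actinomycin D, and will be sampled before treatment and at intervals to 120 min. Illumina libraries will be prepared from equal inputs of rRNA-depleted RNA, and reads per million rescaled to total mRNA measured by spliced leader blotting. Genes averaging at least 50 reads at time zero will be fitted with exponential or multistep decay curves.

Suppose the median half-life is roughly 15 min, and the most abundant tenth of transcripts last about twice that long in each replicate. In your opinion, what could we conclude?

The natural reading is that abundant mRNAs tend to be more stable, lasting about 30 min against a median of 15. That makes sense in trypanosomes, where polycistronic transcription leaves much of the control to later steps.

Could the normalisation have created the difference? As the mRNA pool shrinks, stable transcripts take a growing share of reads, so reads per million alone would overstate lifetimes. Rescaling to the spliced leader signal corrects this. Any remaining blot error applies the same factor to every gene at a given time, so it could shift the half-lives but would not make one group outlast another. The time course also spans about four half-lives of the abundant group, enough to measure its decay, and the difference recurs in all three cultures.

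A doubled lifetime accounts for about a doubling of steady-state level, leaving larger differences to factors such as gene copy number and processing efficiency. The straightforward reading holds: stability tracks abundance in these bloodstream cells.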